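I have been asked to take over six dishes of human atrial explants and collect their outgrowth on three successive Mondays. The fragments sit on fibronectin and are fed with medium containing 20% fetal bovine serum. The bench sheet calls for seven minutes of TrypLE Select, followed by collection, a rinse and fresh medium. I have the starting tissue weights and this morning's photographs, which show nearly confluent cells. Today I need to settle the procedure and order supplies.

Since these dishes will be used again, I should think about what the next wave of cells will hold on to. A short TrypLE treatment can leave a fibronectin surface poorly adhesive, probably because it removes the coating. In serum-free medium there may be nothing to replace it, so emerging cells clump or retreat and later collections shrink. In that setting I would apply 10 µg/mL fibronectin after each collection.

These cultures get 20% serum, though. It carries attachment proteins, including vitronectin and fibronectin, and every feed supplies the plastic with more. I have no reason to add a coating step or order extra fibronectin.

I will follow the bench sheet. On Monday I will wash with calcium- and magnesium-free saline, apply the enzyme at 37°C until the outgrowth lifts, and dilute and collect the cells. Then I will rinse gently so that the fragments stay put, and refeed with the same medium. I will record viable cells per milligram as usual and confirm that the dishes are near confluence before each later collection.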